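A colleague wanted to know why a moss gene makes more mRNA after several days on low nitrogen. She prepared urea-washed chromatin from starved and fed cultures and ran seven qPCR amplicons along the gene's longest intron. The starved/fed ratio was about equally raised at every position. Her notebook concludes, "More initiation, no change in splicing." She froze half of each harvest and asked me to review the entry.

Even urea-washed chromatin can retain excised introns. If slowly degraded, their 3'-weighted signal can cancel the nascent gradient, making faster splicing resemble altered initiation. She should tile total RNA from the frozen halves and inspect the calibrated control first. A 5'-to-3' decline means degradation outpaces elongation, so a rising starved/fed total RNA ratio suggests slower splicing. A rising control reverses that reading. She should then fit both ratio profiles using S(x) = F[(L − x)/v + 1/ks + fx/kd], with position x, intron length L, initiation F, elongation speed v, processing rate ks, lariat degradation speed kd and retained fraction f (1 for total RNA, fitted for chromatin).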